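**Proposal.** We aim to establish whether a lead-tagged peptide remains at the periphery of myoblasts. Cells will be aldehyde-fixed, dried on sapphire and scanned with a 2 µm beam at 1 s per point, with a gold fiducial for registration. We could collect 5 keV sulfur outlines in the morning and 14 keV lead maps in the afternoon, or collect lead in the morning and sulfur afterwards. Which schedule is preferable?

**Review.** The schedules are equivalent only if being measured leaves the specimen as it was. When one of two measurements is harsher, whatever follows it inherits its damage, and the comparison can mistake that damage for structure.

The harsher one here is, perhaps surprisingly, the lower energy. At equal fluence, a thin cell takes roughly ten times the dose at 5 keV that it does near 15 keV, which is probably why even fixed, dried cells can shrink during outline scans. On your first schedule, peripheral peptide could lie inside the morning's boundary by afternoon, suggesting that it penetrates cells. The gold would not move with the cell and could not correct this.

Adopt the second schedule, completing all lead maps before any low-energy exposure and keeping full spectra. Record outlines last, at the minimum useful dwell, established on expendable cells. Shrinkage is not found consistently across laboratories, so verify whether it occurs in yours: compare photographs from before and after, and inspect the outlines for distortion along the slow scan axis. If the sulfur boundary departs from the morning's zinc boundary by more than about a beam width, cut the dose or use the zinc boundary.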